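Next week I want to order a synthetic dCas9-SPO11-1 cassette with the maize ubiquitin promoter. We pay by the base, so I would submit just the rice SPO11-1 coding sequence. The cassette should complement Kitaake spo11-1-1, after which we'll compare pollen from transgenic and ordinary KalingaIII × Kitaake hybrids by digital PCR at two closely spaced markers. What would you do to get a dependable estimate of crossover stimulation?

Pay for the introns. In that mutant, with that promoter, the genomic fusion restores fertility and the cDNA fusion doesn't.

Also type a blend of the two parents' pollen in every run. Its recombinant calls are all spurious, and with close markers such calls can rival real crossovers. Estimate stimulation from the frequencies as (transgenic − blend)/(ordinary hybrid − blend), or you risk understating it.

Not every lab sees the same results, so check rescue and background with your own plants. Change the order to genomic SPO11-1.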